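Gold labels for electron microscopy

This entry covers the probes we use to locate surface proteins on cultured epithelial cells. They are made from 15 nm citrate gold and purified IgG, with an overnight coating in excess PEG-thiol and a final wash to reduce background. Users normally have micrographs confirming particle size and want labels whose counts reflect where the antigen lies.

1. Couple IgG to 2.5 equivalents of 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate overnight (pH 8.6, 4 °C). Without this sulfur anchor, coating and washing can leave no measurable antibody, probably through thiol displacement, even if it went first onto uncrowded gold.
2. Incubate with bare gold for two hours at 4 °C before coating, so the anchor can bind. Budget for losing about half.
3. Compare stripped protein from linked and unlinked preparations by SDS-PAGE, because experience varies among laboratories and visible gold does not prove that antibody remains.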